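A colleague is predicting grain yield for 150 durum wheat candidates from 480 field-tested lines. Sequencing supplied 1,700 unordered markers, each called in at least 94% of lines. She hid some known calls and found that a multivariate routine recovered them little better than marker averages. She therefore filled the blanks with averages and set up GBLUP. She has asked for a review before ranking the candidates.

Keep the marker averages and go ahead with GBLUP. Poor recovery of hidden calls is a misleading reason to abandon multivariate imputation when much of the matrix is empty, with markers missing in something like half to 70% of lines. There, averages pull lines strongly toward the population center, and even an imputer with recovery R² near zero can improve trait prediction. Here no marker lacks more than 6% of its calls. Observed genotypes already determine the relationships almost entirely, and means generally suffice up to about 20% missing per marker.

The analysis can be finished in the usual way.

1. Restore the calls that were hidden for the recovery check, and code genotypes consistently as 0, 1 or 2 copies of one allele across all 630 lines.
2. Calculate each marker's mean from its observed calls, using tested lines and candidates together. Put that value in its gaps without rounding.
3. Subtract each marker's mean to obtain the centered matrix Z. Form the relationship matrix G = ZZ′/[2Σp(1 − p)], where p is half the marker mean and the sum runs over markers.
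4. Fit GBLUP to the tested lines' yields, adjusted for trial and block effects, estimating the genetic and residual variances by REML.
5. Run repeated five-fold cross-validation and report the correlation between predictions and withheld yields. Examine it within families or subpopulations as well, because differences among groups can flatter the pooled figure.
6. If accuracy is adequate for selection, refit with all 480 tested lines and rank the 150 candidates by predicted breeding value.

The filled entries are placeholders and should not be reported as genotype calls. Should accuracy disappoint, look first at the quality of the yield records and at how closely the candidates are related to the training lines. A more elaborate treatment of so few blanks is unlikely to change much.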